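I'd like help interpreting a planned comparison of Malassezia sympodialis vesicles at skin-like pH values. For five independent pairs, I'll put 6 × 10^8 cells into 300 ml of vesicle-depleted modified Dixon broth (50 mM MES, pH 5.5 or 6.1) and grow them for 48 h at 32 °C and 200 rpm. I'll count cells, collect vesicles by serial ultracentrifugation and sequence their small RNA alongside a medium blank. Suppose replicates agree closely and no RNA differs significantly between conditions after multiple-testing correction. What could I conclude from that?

MES has a pKa near 6.1, so it buffers best in your upper condition and still usefully at 5.5. That matters because cultures drifting to the same pH would give an uninformative null. However, raising 50 mM MES from 5.5 to 6.1 takes roughly 15 mM of base, and both cultures would tend to drift in the same direction. Convergence is therefore unlikely, and reading the pH of the spent broth will document the separation.

With five closely agreeing pairs, you could conclude that the relative small RNA composition of your vesicle preparations is largely stable between pH 5.5 and 6.1 after 48 hours in this medium. Large, consistent changes in well-covered RNAs should have been detected, and the blank lets you identify sequences contributed by the broth.

Report fold changes with confidence intervals to show how large an effect you can exclude, since subtle changes and rare RNAs could escape detection. The conclusion concerns RNA proportions, as normalised sequencing does not measure total vesicle or RNA output per cell.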